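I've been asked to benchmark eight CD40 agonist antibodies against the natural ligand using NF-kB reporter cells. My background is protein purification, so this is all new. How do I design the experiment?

Run full dose-response curves for all eight antibodies, with and without crosslinking, and put a CD40L curve on every plate. Many CD40 antibodies depend on clustering by Fc receptors, so the two conditions can rank them very differently.

I'd start like this:

- Seed about 30,000 cells per well in 96-well plates, or follow the supplier's recommendation, for a final volume of 100 µL. Fill the edge wells with PBS to limit evaporation.
- Test ten fourfold dilutions from 200 nM (30 µg/mL IgG), in duplicate. Prepare them at twice the final concentration and add to an equal volume of cells.
- Use trimeric or multimerized CD40L, starting around 3 µg/mL. Keep to one lot, since its format strongly affects potency.
- For crosslinking, premix with an anti-Fc F(ab')2 against the appropriate species, at a constant twofold mass excess.
- Include untreated cells, medium alone, matched isotype controls and crosslinker alone.
- Read luciferase after about six hours in white plates, or secreted alkaline phosphatase after 18 to 24 hours.

First run a pilot with CD40L and one antibody, looking for both plateaus and ideally at least a fivefold ligand response over background. Then run the full panel on three separate days, varying plate positions. Include an early and a late reading, say 6 to 8 and 24 hours, using duplicate plates if you lyse the cells. A slow agonist can keep gaining apparent potency after a fast one has settled, so the gap to CD40L may depend on when you read.

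Subtract the untreated signal, normalize to each plate's CD40L maximum, and fit four-parameter logistic curves. Report both EC50 and maximum response, since a potent antibody can still be a weak activator. If potency relative to CD40L changes between readings, give each ratio with its time. Signal sometimes falls at high doses as clustering becomes less efficient, so note that and fit the rising portion.

If the aim is to predict activity in vivo, use coculture with FcγRIIB-expressing cells in place of the crosslinker, with parental cells as the control. This captures isotype differences that anti-Fc largely hides.

Your purification background will pay off here, because even a few percent aggregate can make an antibody look like a strong agonist on its own. Check all eight by SEC, and test for endotoxin, which activates NF-kB in some reporter lines.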